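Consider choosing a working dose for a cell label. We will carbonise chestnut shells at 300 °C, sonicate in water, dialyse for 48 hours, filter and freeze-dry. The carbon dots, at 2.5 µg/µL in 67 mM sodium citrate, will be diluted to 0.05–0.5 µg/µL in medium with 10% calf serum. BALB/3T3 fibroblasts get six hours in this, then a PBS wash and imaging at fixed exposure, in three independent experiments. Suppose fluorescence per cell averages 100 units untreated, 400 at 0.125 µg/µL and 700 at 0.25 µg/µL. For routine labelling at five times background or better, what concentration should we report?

Five times your background is 500 units, so 0.125 µg/µL falls short at fourfold and 0.25 µg/µL passes at sevenfold.

If that choice later proved wrong, the likeliest hidden cause would be cell injury, which an untreated control cannot reveal. Damaged cells could admit more dots, but injury would have to supply over 200 of your 700 units to change the decision. Your net signal doubles from 300 to 600 as the dose doubles, which fits ordinary uptake and gives no hint of a toxic threshold. Well-dialysed carbon dots are also generally tolerated over such short exposures.

The vehicle deserves a thought too, because 0.25 µg/µL brings 6.7 mM citrate, enough to bind much of the medium's calcium and magnesium. That could loosen attachment, although widespread fibroblast death within six hours in serum is unlikely. Rounding would be visible in your images, and a citrate-matched well would identify the cause.

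Report 0.25 µg/µL for six hours, stating the citrate concentration. It gives seven times background, or six after subtraction. Interpolation puts the threshold near 0.17 µg/µL, but that leaves no margin, while 0.5 µg/µL needlessly doubles the citrate.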